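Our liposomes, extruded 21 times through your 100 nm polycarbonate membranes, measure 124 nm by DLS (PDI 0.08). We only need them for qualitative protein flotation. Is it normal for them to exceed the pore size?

Yes, that's normal, and your liposomes are fine for flotation. Extrusion through 100 nm pores commonly gives DLS diameters of about 110 to 140 nm, and a PDI of 0.08 indicates a narrow distribution.

Vesicles deform as they squeeze through the pores and relax afterwards. DLS also weights larger particles more heavily and includes the hydration layer. More passes would change little, so go ahead with this batch, keeping it at 4 °C and ideally using it within a week. Include a protein-only gradient to show that anything in the top fraction needed liposomes to get there.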